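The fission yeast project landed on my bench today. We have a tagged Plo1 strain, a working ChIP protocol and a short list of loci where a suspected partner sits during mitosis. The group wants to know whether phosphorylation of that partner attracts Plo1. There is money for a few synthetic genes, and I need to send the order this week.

My first instinct is to order just the histidine and lysine substitutions that disable the polo-box's phosphate pincer. But what would I conclude if plenty of signal stayed? In budding yeast, that kind of mutant leaves at least half of Cdc5's signal on cohesin, even though nearly all of it requires docking. Clearing it takes changes to the peptide-binding cleft.

I will therefore align Plo1 with Cdc5 and order equivalents of both H641A/K643M and W517F/V518A/L530A. I cannot assume that the difference carries across species, so they will run side by side.

The cleft version may be lethal. I will cover it with a wild-type copy that I can switch off, drive the tagged alleles from their own promoter, and harvest matched mitotic cultures. After checking protein abundance, I will use ChIP/input to score each locus as (mutant − untagged)/(wild type − untagged).

Misfolding could also erase binding, so the remaining money goes on partner variants with clusters of serines and threonines changed to alanine, including those outside Cdk motifs. They count only if they still reach chromatin.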